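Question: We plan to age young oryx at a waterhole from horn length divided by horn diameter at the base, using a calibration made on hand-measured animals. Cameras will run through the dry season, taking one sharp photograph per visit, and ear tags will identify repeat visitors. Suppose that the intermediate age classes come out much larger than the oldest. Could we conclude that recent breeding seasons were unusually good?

Best answer: Your ages depend on the length of a freely moving object seen in one flat picture. Anything leaning toward or away from a lens shrinks by the cosine of its tilt. Both directions shorten it, so the errors don't cancel, and a modest lean is hard to see without other views.

A tilted horn loses apparent length while its roughly round base stays about as thick. Older oryx could therefore slip into the intermediate classes and imitate good breeding years. How often that happens with your class boundaries needs checking.

Before drawing that conclusion, allow that even a handsome profile can read too young. Switch the cameras to video or bursts, compare many frames per animal, and measure where the horn lies most nearly perpendicular to the line of sight. For a subsample, score the first acceptable frame too. If tilt matters, the best frames should move animals mainly into older classes. If you can only collect single photographs, merge the fine classes and report that ages probably skew young.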